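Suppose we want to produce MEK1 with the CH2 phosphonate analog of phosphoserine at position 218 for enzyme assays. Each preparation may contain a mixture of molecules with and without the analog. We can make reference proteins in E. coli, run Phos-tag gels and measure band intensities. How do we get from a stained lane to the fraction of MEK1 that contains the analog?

Begin with what a band measures. Within the stain's linear range, intensity is proportional to protein amount. Forms differing at one residue stain about equally, so they share a constant, k.

Let A be the amount with analog and B the amount of everything else. If the analog has a band to itself above the rest, the upper intensity is U = kA and the summed lower intensity is L = kB. Then U / (U + L) = A / (A + B), which is the incorporated fraction.

Nothing in this ratio requires the components of B to separate. The gel only has to isolate A, so migration order determines the run length.

The phosphonate's higher second pKa suggests weak binding and a position between serine and phosphoserine, which would demand a long run. That prediction fails for superfolder GFP with the analog at 150. On 8% Wako gels, it runs far above both forms while they still co-migrate. Prolonging the run adds nothing to the ratio and may make the analog band diffuse.

MEK1 with the analog at 218 runs above unactivated MEK1, but its position relative to the phosphoserine form is unsettled. The short run is thus a starting point, checked as follows.

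1. Make serine, phosphoserine and analog standards of MEK1 at 218, and load them on two identical gels.
2. Stop one early, starting from 25 mA for 100–120 minutes. Continue the other until phosphoserine leaves serine.
3. Note where the analog lies and whether it spreads. If it is well above both on the early gel, adopt that timing. Otherwise, use a run length at which the standards show it isolated.
4. Run the preparations beside the standards, subtract background, and confirm the assigned residue by tandem mass spectrometry.
5. Divide the band matching the analog standard by total MEK1 intensity, and report that fraction.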